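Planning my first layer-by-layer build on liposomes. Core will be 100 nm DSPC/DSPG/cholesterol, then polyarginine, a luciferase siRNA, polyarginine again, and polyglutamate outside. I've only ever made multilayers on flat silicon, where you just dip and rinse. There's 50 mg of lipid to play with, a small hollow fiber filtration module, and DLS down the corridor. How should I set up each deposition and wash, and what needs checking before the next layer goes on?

Add the particles to excess polymer, then use the hollow fiber module as your rinse. Start with 10 mg of lipid, keeping the rest for repeats.

- Titrate each layer first using 50 µg lipid aliquots. Try polymer:lipid weight ratios from 0.1 to 2, or 0.02 to 0.3 for siRNA, and work just beyond where zeta plateaus.
- Add particles at 0.5 to 1 mg/mL to an equal volume of vigorously stirred polymer within a few seconds, then wait 15 minutes. Dripping them in can let early, charge-reversed particles stick to later arrivals. Use RNase-free 10 mM HEPES, pH 7.4, since phosphate can aggregate polyarginine.
- Wash with five to ten volumes at constant volume, keeping transmembrane pressure below about 5 psi. A 100 to 500 kDa membrane suits polymers around 10 to 20 kDa, with the upper end better for siRNA.

Before continuing, look for charge reversal to roughly 30 mV or more in magnitude, PDI below 0.2, and growth under about 20 nm. A large jump usually means bridging, so repeat with faster addition or more dilute particles, and try both higher and lower polymer concentrations. Track recovery with a trace of fluorescent lipid, and measure siRNA by RiboGreen after heparin displacement, using matched standards.

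Cationic particles stick to fibers, so pre-rinse with polyarginine for those washes and clean before anionic ones. If the module's hold-up volume approaches your batch volume, use high-cutoff dialysis.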